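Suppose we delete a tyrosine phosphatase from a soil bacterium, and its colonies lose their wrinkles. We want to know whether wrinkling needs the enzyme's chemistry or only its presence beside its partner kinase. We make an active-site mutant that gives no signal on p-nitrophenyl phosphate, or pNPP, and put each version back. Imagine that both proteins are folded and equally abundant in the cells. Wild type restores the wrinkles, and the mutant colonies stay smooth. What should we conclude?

A hasty reading of an experiment like this can credit a protein with a scaffolding role when leftover catalysis did the work. That danger arises when a supposedly dead mutant rescues. A mutant can fail on pNPP and still act on its natural target, as Php1 H64A does on the kinase Ptk1 in vitro. So if our mutant had brought the wrinkles back, we would have to test it on its phosphorylated partner before saying anything about scaffolds.

Now look at our colonies. They stay smooth. Whatever activity the mutant might retain, it is not enough to restore the phenotype, and we have no rescue to explain away. Could the complementation system be at fault? Wild type works in it. Could the mutant protein be missing or misfolded? It is present and folded in the cells.

The ordinary reasoning therefore holds, and we need no further substrate to apply it. We damaged the active site, kept the protein and lost the function. We conclude that wrinkling probably requires catalysis.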